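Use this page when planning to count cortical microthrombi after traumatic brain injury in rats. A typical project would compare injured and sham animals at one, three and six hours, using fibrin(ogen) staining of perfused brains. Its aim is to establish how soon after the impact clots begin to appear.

1. Allow for clots that have not lodged. In IL-10 knockout mice with Plasmodium chabaudi malaria, early flowing coagula are visible live while perfused sections are inconclusive. Whether injured rats have such a stage needs checking.

2. At one hour, divide both injured and sham rats between routine perfusion and immersion fixation with no perfusion or heparin. Immersion is worth trying, though it may catch nothing extra.

3. Stain everything together and count intravascular aggregates blind. Compare each preparation with its own shams, because retained plasma and post-mortem clots can raise background.

4. If either shows an excess, clotting has started. Take the clearer preparation and sample sooner.

5. If neither does, move to live imaging, since sections may miss infrequent passing events. Pilot a fluorescent fibrinogen dose for rats, then collect two-photon stacks at 4–6 sites and 15–45 minute movies through thinned skull under anaesthesia.

6. Begin those recordings as soon after injury as practical, and date superficial cortical onset from the first excess over shams.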